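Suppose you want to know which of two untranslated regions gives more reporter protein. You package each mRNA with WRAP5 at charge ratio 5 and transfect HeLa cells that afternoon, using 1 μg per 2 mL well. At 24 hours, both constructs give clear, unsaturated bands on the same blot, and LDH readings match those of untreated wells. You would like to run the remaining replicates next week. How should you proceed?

Carry on mixing the particles on the day. Their age becomes a concern at doses that injure membranes, around 2 μg in such a well, where keeping assembled WRAP5 particles at 4 °C for a month may reduce leakage while preserving useful expression. You are using half that dose, your LDH is at background, and your bands are easy to measure. There is no injury for storage to relieve. Prepare both constructs alike, run independent replicates next week, and compare their bands within each blot after correcting for loading.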